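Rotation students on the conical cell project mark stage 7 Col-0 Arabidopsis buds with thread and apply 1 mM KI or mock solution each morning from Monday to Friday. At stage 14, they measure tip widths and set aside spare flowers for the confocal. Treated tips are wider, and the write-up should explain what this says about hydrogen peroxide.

1. Stain sibling petals for 30 minutes with either 10 µM CM-H2DCFDA (H2O2) or 40 µM dihydroethidium (superoxide), because repeated KI can trade lower peroxide for higher superoxide.
2. Lock the dihydroethidium gain using KI petals, because their stronger signal may otherwise saturate. Use mock for the other dye.
3. Divide KI by mock after removing background. Dihydroethidium should exceed one and CM-H2DCFDA should fall short, but verify this, as experience elsewhere is mixed.
4. Record both shifts without blaming peroxide loss alone, because either could underlie the wider tips.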